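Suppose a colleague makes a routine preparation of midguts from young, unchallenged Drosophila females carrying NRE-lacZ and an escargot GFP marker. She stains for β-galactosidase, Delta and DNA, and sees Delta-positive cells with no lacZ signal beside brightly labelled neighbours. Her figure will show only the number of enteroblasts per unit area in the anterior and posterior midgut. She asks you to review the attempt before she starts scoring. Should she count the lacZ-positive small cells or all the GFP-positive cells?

Most people would count the lacZ-positive small cells, and here that is the right choice.

NRE-lacZ causes trouble when its blank cells are taken to have silent Notch targets. Midgut stem cells have weak, Notch-dependent expression that this reporter misses. A question about that expression would call for E(spl)mβ-lacZ, Delta staining and a Notch RNAi control.

Her figure, however, contains only enteroblast numbers in normal guts. Nothing in it depends on whether stem cells express Notch targets, and their lack of label makes the count easier. The escargot marker labels both stem cells and enteroblasts, so counting every GFP-positive cell would combine the two. Switching to mβ-lacZ would also put label in both populations.

She can score the preparation in the ordinary way.

1. Define the anterior and posterior regions by the same landmarks in every gut, so that the fields are comparable.
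2. Collect stacks through the epithelium with consistent settings, so that basal cells are included.
3. Count the small cells with clear β-galactosidase staining, using the DNA channel to separate touching cells and to exclude large, polyploid enterocytes.
4. Consult the Delta channel in tight pairs, so that a stem cell is not counted along with its bright neighbour.
5. Divide each count by the area scored, and summarise each region per gut, since fields from one animal are not independent samples.

The legend should say that enteroblasts were identified by NRE-lacZ. She needs no additional reporter or knockdown cross for that statement, and should go ahead with counting the lacZ-positive small cells.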